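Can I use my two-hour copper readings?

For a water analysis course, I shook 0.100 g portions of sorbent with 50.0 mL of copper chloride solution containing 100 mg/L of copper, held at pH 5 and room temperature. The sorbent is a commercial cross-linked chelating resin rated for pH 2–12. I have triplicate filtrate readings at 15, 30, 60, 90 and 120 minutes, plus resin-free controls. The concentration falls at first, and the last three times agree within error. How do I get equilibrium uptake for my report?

Best answer: The usual approach is to put the levelled-off concentration into a mass balance, and its weakness is that it assumes captured metal stays captured. That can fail when a solid binds weakly and transforms in the liquid. ZIF-8 in copper solution, for instance, can end up holding a fifth to a quarter less than it held at half an hour. Reports on that are mixed, so anyone using such a framework should check by following dissolved copper for a day.

You, however, have a cross-linked chelating resin well within its rated pH range. It binds copper strongly and stays intact under these conditions, so that cause of release is absent. Go ahead with the ordinary calculation.

1. Confirm that the resin-free controls stayed at the starting concentration within error. This shows that precipitation, the flask walls and the filters did not remove copper.
2. Plot concentration against time. The fall and flat stretch you describe support treating 60 to 120 minutes as the plateau.
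3. Average those three readings within each replicate series to get the equilibrium concentration, Cₑ.
4. Calculate qₑ = (C₀ − Cₑ)V/m. Your initial concentration C₀ is 100 mg/L, the volume V is 0.0500 L, and the resin mass m is 0.100 g. Uptake in mg/g is therefore 0.500 × (100 − Cₑ).
5. Compare the answer with the copper supplied, which is C₀V/m = 50.0 mg/g. A value near that ceiling means the resin took almost everything available, and its maximum capacity may be higher.
6. Report the mean and standard deviation of the three replicates, along with pH, temperature, dose, starting concentration and contact time. State whether you weighed the resin wet or dry.

The readings you already have are enough to give equilibrium uptake at this dose.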